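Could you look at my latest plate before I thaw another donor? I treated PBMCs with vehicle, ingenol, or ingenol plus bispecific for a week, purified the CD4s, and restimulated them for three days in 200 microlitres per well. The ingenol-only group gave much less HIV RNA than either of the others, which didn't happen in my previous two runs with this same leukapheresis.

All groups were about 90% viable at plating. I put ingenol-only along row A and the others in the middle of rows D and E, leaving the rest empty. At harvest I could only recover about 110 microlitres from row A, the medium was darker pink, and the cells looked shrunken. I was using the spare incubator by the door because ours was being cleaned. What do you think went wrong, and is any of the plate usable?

Row A almost certainly dried down. It was on the edge of a mostly empty plate, probably in a poorly humidified incubator. Losing up to 45% of the volume would nearly double the salt concentration, explaining the shrunken cells and darker medium. Cells under that stress make little virus, so the low RNA can't be credited to ingenol.

Exclude row A, since no volume correction will undo the damage. Rows D and E may be usable if their volumes were similar and close to your usual recovery, the cells looked healthy, and vehicle RNA matches your earlier runs. They give you vehicle versus the combination, but without ingenol alone you can't say what the bispecific contributed.

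Before thawing, check the spare incubator's water pan, door seal and CO2. Low CO2 also turns medium pinker, and would affect the central wells too. If you have to use it again, leave a medium-only plate there for three days and compare edge and centre volumes.

I'd repeat all three arms with the same leukapheresis in your usual incubator. Use only the inner 60 wells, spread each group across rows, and fill the perimeter and unused wells with 200 microlitres of sterile PBS. Keep the plate towards the back, and weigh it at setup and harvest to catch evaporation before you spend reagents on extraction.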